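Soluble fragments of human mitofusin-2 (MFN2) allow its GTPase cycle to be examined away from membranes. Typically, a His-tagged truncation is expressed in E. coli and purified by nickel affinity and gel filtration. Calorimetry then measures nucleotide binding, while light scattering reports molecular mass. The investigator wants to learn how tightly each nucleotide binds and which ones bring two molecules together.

A hasty experiment would count too few binding sites and suggest that MFN2 dimerizes without nucleotide. Both errors come from purification in ordinary GTPase buffers containing about 400 mM salt and 5 mM MgCl₂. MFN2 releases GDP slowly and stays paired after hydrolysis, so it emerges mostly dimeric and carrying the host's nucleotide.

The remedy is to withhold magnesium and raise the salt from lysis onward. Magnesium generally stabilizes nucleotide binding, and high salt probably loosens the dimer. Perform steps 1–4 without magnesium, at 4 °C and pH 7.5, with 2.5 mM β-mercaptoethanol.

1. Break the cells in 50 mM HEPES containing 1 M NaCl, 30 mM imidazole, 1 mM PMSF and 1 µM DNase I.
2. Load the cleared lysate on Ni-NTA and wash with 20 mM HEPES, 1 M NaCl and 30 mM imidazole. Increase imidazole to 300 mM for elution.
3. Dialyze the eluate overnight in 20 mM HEPES and 800 mM NaCl, including protease for a cleavable tag.
4. If the tag was cut, remove the protease, return the sample to Ni-NTA in dialysis buffer and collect it with wash buffer.
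5. Introduce magnesium and potassium by gel filtration in 20 mM HEPES, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Omit DTT for calorimetry.

Untreated product should measure roughly 50 kDa by light scattering. Because monomers can also contain GDP, examine a denatured aliquot for nucleotide by ion-pair reversed-phase HPLC at 254 nm. To test function, hold 50 µM protein with 500 µM ligand at room temperature for two hours. GTP and GDP·BeF₃⁻ should give dimers, whereas GDP, GTPγS and GMPPNP should leave monomers.

Support for this procedure is limited to one human construct and its point mutants, so check carryover and the empty protein's stability before extending it to other GTPases. Skip it for MFN1, or when the post-hydrolysis dimer is the desired product.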